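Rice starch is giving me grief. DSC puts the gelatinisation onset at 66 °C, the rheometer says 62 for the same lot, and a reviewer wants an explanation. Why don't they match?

They measure different events, so a 4 °C gap isn't alarming. DSC detects the heat absorbed as crystallites and double helices melt, while the rheometer detects granules swelling enough to interact. In a concentrated suspension, early swelling can lift G′ before the DSC onset, although rheological onset more often comes later, so make two checks before arguing that.

First, compare definitions. DSC onset is normally a tangent extrapolation, and the endotherm can leave the baseline a few degrees earlier, whereas the first rise on a logarithmic G′ plot catches the very earliest change. Replot G′ linearly and apply the same tangent construction. That alone may close the gap.

Second, compare conditions. DSC is often run at 10 °C/min and rheometry at 1 to 2, and faster heating raises the apparent DSC onset. Run triplicate pans at the rheometer's rate, matching water content and soaking time, with calibration at that rate. If the gap persists, check the rheometer sample with a thermocouple during a ramp and look for edge drying or settling, which can both raise G′ early. In a cup and bob, fast heating can make the onset read low, possibly because the sensor trails the sample. The direction varies between setups, so if you used one, repeat at 0.5 and 0.2 °C/min and take the onset where it stops moving.

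If those checks are clean, you could write: "DSC and rheometry probe loss of molecular order and granule swelling, respectively. Their onsets are operationally defined, depend on heating rate and concentration, and are not expected to coincide." Report both values with their conditions, and add an overlay to the supplement.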